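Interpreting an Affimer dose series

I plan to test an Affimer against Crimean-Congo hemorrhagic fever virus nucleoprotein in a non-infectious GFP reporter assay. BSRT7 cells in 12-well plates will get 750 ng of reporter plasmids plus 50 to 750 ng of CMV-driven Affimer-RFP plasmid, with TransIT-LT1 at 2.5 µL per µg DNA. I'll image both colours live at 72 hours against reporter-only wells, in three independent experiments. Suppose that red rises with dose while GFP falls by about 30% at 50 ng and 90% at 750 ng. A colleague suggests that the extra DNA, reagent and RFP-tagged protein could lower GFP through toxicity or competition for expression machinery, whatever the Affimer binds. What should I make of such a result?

Your colleague's mechanisms are real, so the question is whether they could produce a curve of this size and shape. The low dose is the most informative. Adding 50 ng to 750 ng raises DNA and reagent by only about 7%. Even if the cells had a fixed expression capacity shared equally among plasmids, the reporter's share would fall by about 6%, against your 30%. At the top dose, the same rough calculation gives a 50% loss, against your 90%. A reporter that needs several components could amplify those losses, but it would need a very steep dependence to explain the low dose. You also keep the reagent-to-DNA ratio constant, and if the reporter plasmids are T7-driven, as is usual in BSRT7 cells, they don't compete with CMV for a polymerase, although they share ribosomes.

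Toxicity is most plausible at the top, but 1.5 µg of DNA with 3.75 µL of LT1 is only moderately above a usual 12-well transfection with this fairly gentle reagent. Explaining a 90% loss would take extensive cell death or translational shutdown. Rising red fluorescence argues against that, and your live images will show whether the monolayers are intact. Some nonspecific contribution at 750 ng is likely, but it is unlikely to account for the whole series.

I would read this as dose-dependent inhibition of the reporter by the Affimer, most likely through its binding to nucleoprotein, without treating the full 90% as specific. To measure the nonspecific share, run a non-binding Affimer-RFP at 50 and 750 ng, with total DNA equalised using empty vector, and compare GFP at similar red intensities. I would expect that control to do little at the low dose and to fall well short of your Affimer at the high dose. The assay won't tell you which nucleoprotein function is affected.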